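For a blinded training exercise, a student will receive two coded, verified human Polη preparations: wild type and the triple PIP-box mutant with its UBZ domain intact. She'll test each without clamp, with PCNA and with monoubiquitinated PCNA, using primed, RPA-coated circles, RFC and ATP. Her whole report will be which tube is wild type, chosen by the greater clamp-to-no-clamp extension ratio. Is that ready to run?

One enzyme has lost its hold on a factor that will still be loaded onto its substrate, and such a factor can impede the reaction. Indeed, both clamps reduce extension by this mutant, probably by making the primer end less accessible. Its ubiquitin-binding UBZ cannot give stimulation without a PIP box.

To mislead anyone, though, that decrease has to be judged against an expectation of unchanged or partly rescued activity. Your student is only ranking two ratios. Wild type goes above one and the mutant below, so inhibition widens the gap in the direction she already expects.

Run it as written. Have her divide the fraction extended with each clamp by the same tube's no-clamp fraction, and name the tube with the higher ratios as wild type.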